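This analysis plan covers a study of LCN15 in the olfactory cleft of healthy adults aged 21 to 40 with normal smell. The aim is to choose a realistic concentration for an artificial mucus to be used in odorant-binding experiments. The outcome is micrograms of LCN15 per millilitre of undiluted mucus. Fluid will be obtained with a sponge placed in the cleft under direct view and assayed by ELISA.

The collection method was chosen to suit the outcome's units. Had the outcome been LCN15 per unit total protein, we would have used head-down saline lavage, which gives a ratio about tenfold above that of a cleft sponge in this age group. Our outcome is a concentration in undiluted mucus. Lavage contains no more LCN15 per millilitre than sponge fluid and is diluted to an unknown degree, so it cannot supply that number. The sponge is appropriate.

Each sponge will stay in the cleft for 10 minutes. Its fluid will be recovered by centrifugation without added buffer, frozen and stored at −80 °C. We will assay serial dilutions in duplicate, take readings that lie within the standard curve and multiply them by their dilution factors. Values will not be divided by total protein.

We will report the median and interquartile range as concentrations in sponge-collected cleft fluid, and state how many samples were too low to quantify. The artificial mucus will be prepared at the median, with the two quartiles as additional conditions.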